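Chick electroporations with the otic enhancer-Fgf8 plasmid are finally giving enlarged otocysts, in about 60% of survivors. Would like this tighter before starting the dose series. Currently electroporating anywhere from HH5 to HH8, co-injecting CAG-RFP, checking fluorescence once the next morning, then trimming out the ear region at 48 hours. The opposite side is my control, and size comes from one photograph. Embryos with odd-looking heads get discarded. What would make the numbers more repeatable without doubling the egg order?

Narrow the stage window first, since HH5 to HH8 spans large changes in both targeting and otic competence.

1. Use whichever stage worked best in your records, or HH8 for easier survival in ovo. Reincubate younger embryos until they reach it.
2. Fix the electrode gap, position, pulses and DNA batch. Try 1 µg/µl Fgf8 plasmid with 0.5 µg/µl RFP, keeping total DNA constant with empty vector across doses.
3. Photograph RFP at fixed exposure the next morning and at harvest, and set an otic coverage threshold beforehand. CAG-RFP shows delivery only, so check Fgf8 by in situ in a few embryos.
4. Photograph whole heads before trimming, and keep and score the odd ones. Fgf8 outside the ear can alter brain and face development, so you may be discarding your strongest responders or evidence of enhancer leak. If the same defect recurs, run a transgene-specific in situ on those heads even if enhancer-GFP looks ear-specific, since Fgf8 might maintain neighbouring progenitors that would normally switch the enhancer off.
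5. Harvest at a matched stage, image each side in the same orientation, and measure blind. Use the treated to untreated area ratio instead of percent enlarged, checking volume in a sectioned subset.
6. Include a few enhancer-GFP embryos per session, because the opposite side doesn't control for electroporation damage.

Before ordering eggs, sort your existing results by stage and RFP coverage, if recorded. The missing 40% may mostly be targeting misses.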